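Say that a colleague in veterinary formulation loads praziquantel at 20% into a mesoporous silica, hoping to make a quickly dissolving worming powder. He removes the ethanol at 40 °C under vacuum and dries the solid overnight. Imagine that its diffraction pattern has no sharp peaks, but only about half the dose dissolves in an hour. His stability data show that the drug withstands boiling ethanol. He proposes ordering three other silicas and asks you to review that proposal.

The proposal blames the carrier before the preparation has been examined. For a poorly soluble drug in mesoporous silica, removing solvent cool and under vacuum can give slower release than boiling it off at atmospheric pressure. If he prepares three more silicas in the same way, he could carry the same handicap into all of them. The featureless diffraction pattern does not clear the process, because a powder with almost no crystals can still be a slow one.

This effect has not been established for praziquantel, so he should find out with the materials already on his shelf.

1. Prepare one suspension at the present loading and divide it evenly, keeping it well mixed while pouring.
2. Evaporate the first half at 40 °C under vacuum, as before.
3. Evaporate the second half at ethanol's normal boiling point, about 78 °C, with the apparatus vented. Leave the pump off until the visible liquid has gone.
4. Give both solids the same final vacuum drying.
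5. Test each in triplicate at equal drug doses, in the same medium and under non-sink conditions. Take samples from 5 to 120 minutes so that any fall after an early peak is captured.
6. At each time, subtract one mean percent released from the other and square the difference. Average these squares to get D, and compute f2 = 50 log10[100/√(1 + D)].

An f2 below 50 marks the curves as different, which corresponds to a gap of more than about ten percentage points. The plotted curves show which is faster.

If the boiled half wins by that margin, he should switch to boiling and remeasure both dissolution and crystallinity after storage, since release can deteriorate while crystallinity barely moves. If it does not, he should keep the cool process and try another solvent or loading. My recommendation is to hold the order and run the divided batch first.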